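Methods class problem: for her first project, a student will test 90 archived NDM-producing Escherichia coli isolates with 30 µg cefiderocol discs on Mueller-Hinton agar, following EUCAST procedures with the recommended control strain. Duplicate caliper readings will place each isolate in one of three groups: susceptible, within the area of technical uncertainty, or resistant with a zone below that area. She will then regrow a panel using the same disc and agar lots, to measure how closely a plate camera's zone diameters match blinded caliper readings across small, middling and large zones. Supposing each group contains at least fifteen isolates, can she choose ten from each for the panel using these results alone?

We start with what the calipers register, which is the width of clearing around a disc. That width depends on the isolate's susceptibility, but also on inoculum, agar depth, disc potency and, because cefiderocol enters through iron uptake systems, the iron available in the medium. A large zone could even come from an isolate that lost its NDM plasmid in storage. So we could get the same diameter for several reasons, and an isolate's group need not agree with its broth MIC.

Now we ask whether any of that harms her comparison. The camera and calipers will measure the same zone on the same plate, so a 20 mm zone is a useful test object whatever made it 20 mm. Confirming MICs or genotypes would tell us nothing about whether the two measurements agree. Even the area of technical uncertainty is harmless here, since it warns us about interpreting a diameter, and she only needs it to supply middling ones.

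Could the zones move when she regrows the isolates? We expect shifts of a millimetre or two, and some isolates will cross a boundary because the middle band is narrow. But she is keeping the disc and agar lots, her control strain guards against gross drift, and agreement will be calculated from fresh readings. Small shifts will leave the overall spread intact. We might also worry that the groups bunch near the breakpoint, but she already has every diameter and at least fifteen candidates per group, so she can see the available range as she chooses.

Finally, faint edges or colonies inside a zone could make the camera and the reader pick different boundaries. That is a real source of disagreement with cefiderocol, and it is part of what her study should measure, so we have no reason to screen those isolates out.

We are left with little risk in selecting from these results alone. She can go ahead and choose ten from each group, spread across the recorded diameters.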